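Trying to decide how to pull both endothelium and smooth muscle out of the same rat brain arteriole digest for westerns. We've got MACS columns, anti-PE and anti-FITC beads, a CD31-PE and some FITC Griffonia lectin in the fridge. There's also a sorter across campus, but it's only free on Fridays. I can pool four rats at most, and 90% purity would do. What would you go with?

I'd use MACS, pulling endothelium with CD31-PE and then smooth muscle with the lectin. It's gentle, works any day, and usually recovers more cells than sorting. Although Griffonia lectin marks endothelium in mouse brain, in rat arterioles digested with Liberase TM and trypsin it can label smooth muscle instead. That varies between labs, so first co-stain an aliquot with lectin and CD31, looking for two separate populations.

Pool all four rats, and wash the vessels well on a mesh before digesting to remove parenchyma and capillaries. Filter the digest at 40 µm, stain with CD31-PE (check it's anti-rat) for 15 minutes at 4°C, wash, and add 20 µL anti-PE beads in 80 µL buffer for another 15 minutes. Wash, run an MS column, and pass the eluate over a second one for purity.

The lectin also binds microglia and macrophages, so get an anti-rat CD11b-PE and deplete the first flow-through with anti-PE beads, ideally on an LD column. Stain what passes through with lectin at about 5 to 10 µg/mL in calcium-containing buffer without EDTA, then capture with anti-FITC beads. The bound cells are your presumptive smooth muscle, and 90% is realistic.

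Pilot it first, checking that CD31 survives the enzymes and staining the lectin-bound cells for smooth muscle actin. If the markers overlap or purity falls short, book a Friday and sort with a viability dye and a mural marker such as PDGFRβ.

Expect only micrograms of protein. Wash out the BSA, lyse each pellet in 20 to 30 µL, and blot both fractions for VE-cadherin and calponin.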